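When a measurement responds to an incidental property, samples that differ in that property seem to differ in the one under study. An ion-conductance microscope measures height with a hovering pipette, which hovers closer over strongly charged surfaces. A weakly charged film on such a surface therefore looks too thick. Steps between equally charged surfaces read correctly.

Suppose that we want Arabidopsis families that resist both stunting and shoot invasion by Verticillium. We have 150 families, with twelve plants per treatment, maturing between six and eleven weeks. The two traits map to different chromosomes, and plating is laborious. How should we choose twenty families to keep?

These candidates also vary in an incidental property that can shift their ranking. Development time corresponds to charge, and retained height to apparent thickness, although here the height is real and only its interpretation errs. Slow families tend to be more stunted but less colonised, so shortlisting by height would mildly favour fungal spread.

Traits with separate loci can still correlate, in this case probably through development, so estimate that path first. Time maturity in mock-inoculated plants, divide inoculated by control height, and plate shoot tips as each family's first fruits mature. For illustration, let maturity correlate at −0.5 with relative height and −0.6 with colonisation. Their product predicts +0.30 between height and colonisation, making the best-looking families somewhat more infected. Plate all 150 families, rank the two traits separately, and keep the twenty that do best on both.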